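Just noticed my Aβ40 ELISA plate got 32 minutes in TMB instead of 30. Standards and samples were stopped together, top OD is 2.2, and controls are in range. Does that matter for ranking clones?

No, go ahead and rank your clones. The standards and samples had the same extra two minutes, so the standard curve accounts for the slightly stronger colour. A top OD of 2.2 is within range for most readers, and your controls confirm that the plate worked.

Calculate concentrations from this plate's own curve, normally with a four-parameter logistic fit, and apply the same checks you would on any run:

- Make sure duplicates agree to within about 15%, and treat clones that differ by less than the replicate scatter as tied.
- Dilute and repeat any sample above the top standard if you need its exact position. Samples below the quantification limit can be grouped as low.
- Normalise to cell number or total protein if you measured conditioned medium, so that a denser well doesn't pass for a better producer.

If you are comparing across plates, use the calculated concentrations, since raw ODs shift between runs. Note the 32 minutes in your records and take your best few clones forward.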